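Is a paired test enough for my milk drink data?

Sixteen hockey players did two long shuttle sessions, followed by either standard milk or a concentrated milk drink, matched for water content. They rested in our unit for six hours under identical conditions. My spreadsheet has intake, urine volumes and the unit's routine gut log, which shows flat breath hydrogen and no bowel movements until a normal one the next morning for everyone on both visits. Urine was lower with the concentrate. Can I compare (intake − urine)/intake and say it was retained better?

Best answer: Yes, provided the paired difference supports it.

That formula misleads when a concentrated drink is poorly absorbed after exercise. Carbohydrate left in the bowel holds water, which is then passed in stool while the calculation counts it as kept. This can happen without known lactose intolerance and can wipe out a urine saving.

Your gut log answers that concern. Nobody passed stool during either collection, so stool loss was zero for both drinks. Flat hydrogen over six hours and normal movements the next day also give no sign that unabsorbed fluid was waiting to leave. With water intake and resting conditions matched, the urine difference is a fair estimate of the retention difference.

Go ahead and calculate (intake − urine)/intake for each visit, using the water in the drink as intake. Subtract each player's standard milk value from their concentrate value, plot the sixteen differences, and use a paired t test if they look reasonably normal. Report the mean difference and its confidence interval as six-hour retention at the doses you gave. No stool adjustment is needed.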